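Can a peak's position tell you what is in it? Think of nanodiscs, patches of membrane held in a protein belt. A disc carrying two channel proteins can leave a sizing column at the same point as a smaller-belted disc carrying one, probably because the second channel displaces lipid. Unlike objects can give identical readings when only one property is measured.

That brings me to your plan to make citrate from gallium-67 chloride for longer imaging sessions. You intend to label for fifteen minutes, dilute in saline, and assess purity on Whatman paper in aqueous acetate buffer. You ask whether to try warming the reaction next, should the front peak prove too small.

Your front peak, like that column fraction, could hold either of two things: citrate complex or unreacted gallium. The chemistry is unrelated to the discs', and my reason for suspicion comes from gallium-68. On paper in aqueous acetate, its free form can divide between Rf 0.2 and 0.95, the latter coinciding with citrate. If your stock does likewise, warming could seem to rescue a batch that remains impure.

Not every laboratory gets the same result, and your stock solution differs, so before heating anything, run the chloride and product separately on both paper and iTLC-SG in acetate. A fast peak from chloride alone disqualifies the paper. On iTLC-SG you should find free gallium only near 0.1 and product near 0.9; if so, adopt it. Add another iTLC-SG strip in acid-citrate-dextrose to reveal colloid at the origin, and judge warming by that pair.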